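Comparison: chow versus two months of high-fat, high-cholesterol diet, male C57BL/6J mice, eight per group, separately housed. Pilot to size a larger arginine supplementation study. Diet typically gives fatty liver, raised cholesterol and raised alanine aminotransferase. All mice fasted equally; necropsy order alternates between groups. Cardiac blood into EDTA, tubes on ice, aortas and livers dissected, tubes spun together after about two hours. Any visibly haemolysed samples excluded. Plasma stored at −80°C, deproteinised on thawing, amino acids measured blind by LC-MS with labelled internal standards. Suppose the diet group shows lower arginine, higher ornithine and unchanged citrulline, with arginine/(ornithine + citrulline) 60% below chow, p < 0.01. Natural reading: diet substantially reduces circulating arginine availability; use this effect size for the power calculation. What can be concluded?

If the diet really lowers circulating arginine, we'd expect just this pattern, probably through arginase turning arginine into ornithine. But could we get it from mice whose circulating arginine was normal? Fasting is matched, necropsy order alternates, and the assay is blind, so an artefact would need to come from something that differs in the blood itself.

Red cells can release arginase, and excluding visible haemolysis only limits that. The liver worries me more, though. This diet typically raises alanine aminotransferase, and hepatocytes leaking that enzyme also leak arginase, without colouring the plasma. So the diet tubes may well contain more arginase, and they sit for two hours before spinning. Ice slows the enzyme without necessarily stopping it, and EDTA doesn't reliably strip its bound manganese. It gets another chance during thawing. Equal handling doesn't help if one group brings more enzyme, and standards added at extraction can't correct earlier losses.

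Would that be enough? Take illustrative values of 100 µM arginine, 60 ornithine and 40 citrulline, giving a ratio of one. Converting 43 µM gives 57/143, which is your 60% fall, with citrulline untouched. That takes only about 0.4 µM per minute, which I can't rule out with an injured liver, even on ice.

So conversion in the mouse and conversion in the tube predict the same result, and the p-value can't separate them. Both may contribute. You can conclude that the processed plasma differs, but the size of any circulating deficit is unknown, and an inflated effect would leave the larger study underpowered.

I wouldn't use the 60%. Bleed a few more mice per diet and split each sample, handling half as before and collecting half into an arginase inhibitor such as nor-NOHA, with immediate cold spinning and deproteinisation. Base the power calculation on the protected samples.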